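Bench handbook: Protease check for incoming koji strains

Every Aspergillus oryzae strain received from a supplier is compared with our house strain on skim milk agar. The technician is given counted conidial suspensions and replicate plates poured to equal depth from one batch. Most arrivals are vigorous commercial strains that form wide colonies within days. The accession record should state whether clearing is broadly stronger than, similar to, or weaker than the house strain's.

1. Grow spots of about 1,000 conidia for three days at 30 °C, because younger colonies may have released little enzyme.
2. Mark the edges, but postpone scoring, because mycelium may be covering the cleared agar.
3. Refrigerate all plates, wrapped, at 4 °C for seven days. This crucial step stops growth while protease keeps digesting outward.
4. Confirm that colonies stayed at their marks, since further spreading invalidates the reading.
5. Log both diameters and calculate (clearing − colony)/2. Confirm important differences in supernatants, because halos are only a rough guide.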